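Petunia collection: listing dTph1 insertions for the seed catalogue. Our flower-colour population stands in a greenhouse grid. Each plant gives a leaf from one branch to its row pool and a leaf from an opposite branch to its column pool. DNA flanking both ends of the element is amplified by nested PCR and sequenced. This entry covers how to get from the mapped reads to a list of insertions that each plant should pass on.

1. Sum both ends of each insertion, accepting one-ended sites. Junctions amplify so unequally that even deep sequencing can miss one.
2. Scale pools to equal totals and set a low floor from background in unrelated pools. Require no typical abundance, because counts mostly reflect junction efficiency.
3. Assign sites exceeding the floor in exactly one row and one column to the intersecting plant. A given junction amplifies reproducibly, while somatic insertions should reach only one branch.
4. Test some progeny, including weak calls, since agreement only implies inheritance.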